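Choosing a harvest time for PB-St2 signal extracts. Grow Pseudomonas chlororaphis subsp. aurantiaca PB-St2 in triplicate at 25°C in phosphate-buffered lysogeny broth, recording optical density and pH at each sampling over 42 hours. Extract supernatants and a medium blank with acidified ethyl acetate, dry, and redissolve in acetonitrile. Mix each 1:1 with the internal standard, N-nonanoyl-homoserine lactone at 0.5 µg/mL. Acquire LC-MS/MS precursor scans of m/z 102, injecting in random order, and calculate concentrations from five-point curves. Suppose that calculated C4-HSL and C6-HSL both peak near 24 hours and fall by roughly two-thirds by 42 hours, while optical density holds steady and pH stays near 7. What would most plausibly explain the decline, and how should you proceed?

Losing two-thirds in 18 hours implies a net rate of about 0.06 per hour, or a half-life near 11 hours. Any continuing synthesis would make the true removal rate higher still.

Because your concentrations are ratios, it is worth asking whether the denominator grew, as it would if PB-St2 made C9-HSL itself. To mimic this decline, the C9 signal would have to triple, requiring at least 1 µg/mL, roughly 4 µM, of extra C9-HSL in the extract before mixing. Odd-chain signals are usually trace products because their acyl precursors are scarce. Even allowing for concentration during extraction, so much appearing only after 24 hours is unlikely. Your existing data can settle this, since the raw internal standard area should stay about level and resemble that of the medium blank.

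Chemical ring opening is the more serious competitor. At pH 7 and 25°C, however, half-lives for these signals are roughly one to several days, which would remove perhaps 15 to 40% over this interval. That could contribute, but probably falls short of 67%. Steady optical density also argues against dilution or extensive lysis.

The likeliest explanation is a real decline, with synthesis slowing in stationary phase while the cells degrade the signals, plausibly through an acylase or lactonase, on top of slower spontaneous hydrolysis. I would harvest at about 24 hours, remove the cells and extract promptly into the acidified solvent.

If you want to establish the mechanism, incubate known amounts of C4-HSL and C6-HSL with late culture, heat-treated culture and sterile medium at matched pH and temperature. Faster loss in live culture would support enzymatic removal, and recovery after prolonged acidification to pH 2 would indicate ring opening rather than acylase cleavage. Your harvest choice doesn't need to wait for that test.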